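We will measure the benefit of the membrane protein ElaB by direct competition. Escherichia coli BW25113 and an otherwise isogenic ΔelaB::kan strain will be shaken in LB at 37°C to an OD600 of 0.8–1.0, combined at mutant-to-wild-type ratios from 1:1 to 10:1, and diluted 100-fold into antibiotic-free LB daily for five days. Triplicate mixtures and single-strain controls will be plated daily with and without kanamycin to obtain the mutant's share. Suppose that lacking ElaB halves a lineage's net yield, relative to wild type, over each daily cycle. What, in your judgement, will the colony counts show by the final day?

I'll work in ratios, since it is the mutant-to-wild-type ratio that halves each cycle. Five cycles reduce it 32-fold. A 100-fold dilution allows about 6.6 doublings a day, so the mutant falls behind by the equivalent of one doubling, whether through slower growth or poorer stationary-phase survival. Millions of cells are transferred, so drift will be negligible.

What else differs between the counts I'm comparing? The mutant is counted on kanamycin and the total on plain agar. A stationary-phase cell lacking a membrane protein might recover less well on an aminoglycoside despite its resistance gene. A constant shortfall would lower every measured share by the same factor, but could not create a progressive decline. To rival this effect it would have to worsen substantially from day to day, which is unlikely when cultures are sampled at the same stage. The mutant-only control on both agars measures it directly.

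The mutant also carries the cassette, whose cost does not cancel against an unmarked wild type. However, explaining the effect would take a cost of roughly 15% of its daily doublings, whereas I would expect a few percent at most from one chromosomal kanamycin marker. That could shift the estimate somewhat without changing the outcome.

I therefore expect total counts to stay roughly steady, at a few billion per millilitre, while kanamycin-resistant counts fall. By day five, the 1:1 mixture should reach 1:32, or about 3% mutant, and the 10:1 mixture should reach 10:32, or about 24%, down from 91%. For every 200 colonies on plain agar, that means about 6 and 48 on kanamycin at the same dilution, so I would plate a less dilute sample for the former. The mutant will be a minority in every mixture but still easily detected, while its single-strain culture persists and wild type alone gives essentially nothing on kanamycin.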